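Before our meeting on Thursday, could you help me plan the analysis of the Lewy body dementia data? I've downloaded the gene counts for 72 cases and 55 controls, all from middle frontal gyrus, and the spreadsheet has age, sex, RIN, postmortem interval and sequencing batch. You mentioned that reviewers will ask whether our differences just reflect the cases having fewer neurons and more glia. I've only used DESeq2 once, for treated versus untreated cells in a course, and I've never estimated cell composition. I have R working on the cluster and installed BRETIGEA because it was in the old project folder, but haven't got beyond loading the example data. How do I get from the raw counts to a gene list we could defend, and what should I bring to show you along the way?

I'd run DESeq2 twice, with and without cell composition, since that comparison addresses the reviewers' question.

First confirm that the spreadsheet rows match the count columns, and compare each covariate between groups, especially batch. Keep genes with at least 10 counts in 55 samples, apply vst(), and inspect a PCA for outliers. Check recorded sex against XIST and RPS4Y1 to catch swaps.

Next, give the vst matrix, with gene symbols as row names, to BRETIGEA's brainCells(), using species = "human" and nMarker = 100. It returns relative scores for six cell types, rather than percentages. Expect to drop oligodendrocyte progenitors (OPCs), whose markers barely correlate in aged cortex, making their score unreliable. To confirm, calculate each type's median pairwise marker correlation: roughly 0.4 or higher is usable, while near 0.1 argues for exclusion. Also check that scores agree across 100 random draws of 50 of each type's top 500 markers (25 of 250 for OPCs).

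Fit the raw counts with `~ batch + sex + age + RIN + PMI + diagnosis`, scaling continuous covariates, making batch a factor and setting controls as the reference. Then add the neuron, astrocyte, microglia, oligodendrocyte and endothelial scores, and use an FDR of 0.05 for your main list. Try the neuronal score alone as a sensitivity check, since correlated scores can make estimates unstable. Genes that hold up are your most defensible, while those that fade may reflect cell loss or disease changes that accompany it.

For Thursday, bring the covariate table, the PCA coloured by diagnosis and batch, the marker correlations, and cell scores plotted by diagnosis. If you get further, plot the two models' fold changes against each other.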